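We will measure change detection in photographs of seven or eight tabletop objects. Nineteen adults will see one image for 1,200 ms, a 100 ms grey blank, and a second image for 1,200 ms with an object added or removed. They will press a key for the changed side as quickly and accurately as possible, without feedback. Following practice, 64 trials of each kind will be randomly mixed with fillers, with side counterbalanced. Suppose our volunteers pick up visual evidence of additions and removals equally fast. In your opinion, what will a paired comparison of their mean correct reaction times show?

A correct reaction time combines the time to gather evidence, the amount of evidence demanded, and the time to execute the response. The first proceeds at equal rates by assumption, so the question is whether the others cancel within each person.

Participants might answer less carefully when an object appears, producing faster responses without better detection. That would require a systematically lower decision threshold for additions. Yet the trials are randomly mixed, so caution cannot be set for the change type beforehand, and the keys signal left or right, so favouring additions favours neither response. A threshold could shift once the change type becomes apparent, but by then much of the evidence for its side has already arrived. Little in this design encourages such a shift, and it would tend to reveal itself as more errors on additions. Key and hand differences cancel through counterbalancing, while practice and fatigue are shared through mixing.

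The conditions also differ in what is visible: an addition leaves an object to inspect, whereas a removal leaves a gap to check against memory. This could matter in real observers, but it would act mainly on how quickly evidence is obtained, which is stipulated to be equal. A separate delay would probably need to reach tens of milliseconds, as a rough estimate, to show reliably, and the identical timing and responses give no strong reason to expect one.

The paired comparison should therefore show no reliable difference, with a mean difference near zero and similar error rates for additions and removals.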